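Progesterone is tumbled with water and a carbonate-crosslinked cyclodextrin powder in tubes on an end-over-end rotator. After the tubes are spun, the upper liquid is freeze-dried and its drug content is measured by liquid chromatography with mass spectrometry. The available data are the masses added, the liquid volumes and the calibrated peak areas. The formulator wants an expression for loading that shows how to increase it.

Assume that only dissolved molecules enter the network. Below saturation of the carrier, uptake per unit mass is approximately q = KC, where C is dissolved concentration and K describes retention in cavities and between crosslinks.

In water, solubility caps C, so extra progesterone merely adds crystals. Changing solvent gives

q(ethanol) / q(water) = [K(ethanol) / K(water)] × [C(ethanol) / C(water)].

Choosing water for its stronger binding considers only the first factor. The second can be around a thousand and outweigh it, although filling of sites limits the gain. Furthermore, q describes particles, so drying only the upper liquid loses any product that sediments.

It follows that one should dissolve the drug fully at 10 mg/mL in absolute ethanol, verify that the polymer stays insoluble and unsticky, and tumble it at 5 mg/mL for 48 hours in darkness at room temperature. Collect it by filtration and dry for about three days at 25 °C. Extract and assay it, then calculate loading as 100 × drug mass / (product mass − drug mass). Check for surface crystals against a physical mixture.

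This mechanism is plausible but unproven, so test the prediction against water and 50% ethanol with identical recovery.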